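What if the cells that matter most stop showing their label?

Microglia, the brain's resident immune cells, are sorted using surface CD11b. When they develop without the actin regulator Arp2/3, a strongly altered subset displays much less, for reasons unknown, and risks being thrown away.

Cells infected with a fluorescent, cell-fusing virus go dark as they die. Counting only bright cells understates advanced infection and can hide an antiviral's benefit. Both methods overlook the extreme cases.

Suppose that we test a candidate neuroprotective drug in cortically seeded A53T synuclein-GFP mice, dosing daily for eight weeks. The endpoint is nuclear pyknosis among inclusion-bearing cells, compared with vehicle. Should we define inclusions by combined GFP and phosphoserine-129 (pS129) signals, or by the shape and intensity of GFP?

The first option makes eligibility depend on a label while measuring damage, so unlabelled casualties vanish. Like the dark infected cells, a small group of pS129-negative inclusions represents severe injury, often having pyknotic hosts. Why is unknown. Excluding them understates death and could conceal protection by the drug. Take the second option, since GFP remains a credible guide here.

1. Set GFP size and intensity thresholds on unseeded transgenic controls.
2. Mark compact or flame-shaped inclusions, blind to treatment and pS129.
3. Score pyknosis and pS129 afterwards, retaining negative cells.
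4. Compare treatments within cell types, using NeuN and GFAP, because astrocytes survive much longer than neurons and can dominate late counts.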